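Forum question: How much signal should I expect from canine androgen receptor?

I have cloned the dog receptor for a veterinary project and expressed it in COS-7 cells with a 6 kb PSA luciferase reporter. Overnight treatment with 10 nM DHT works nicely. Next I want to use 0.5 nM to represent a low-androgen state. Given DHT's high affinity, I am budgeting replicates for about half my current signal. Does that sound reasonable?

Best answer: You could get almost no induction. Reporter output depends heavily on the promoter and can fall much faster than receptor occupancy. PSA in COS-7 can sit near baseline even at 1 nM despite working well at 10 nM. For low doses, try two tandem hormone response elements ahead of a TATA box. Test both constructs side by side with vehicle and 0.1, 0.5, 1, 3, 10 and 100 nM DHT, then budget replicates from the measured 0.5 nM response. Experience across labs is mixed, so let that pilot decide for your dog receptor.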